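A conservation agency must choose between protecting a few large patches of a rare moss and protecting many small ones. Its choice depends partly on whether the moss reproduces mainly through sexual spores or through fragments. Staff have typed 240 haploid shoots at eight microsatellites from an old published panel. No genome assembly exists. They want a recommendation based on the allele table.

**Question 1. What must be established before these genotypes can guide the plan, and why?**

Staff must establish whether eight markers really represent eight loci. The usual evidence for clonality is association among loci, measured by the standardized index r̄d. Primers developed without a genome may amplify overlapping regions, which stay together during sexual reproduction. Because the permutation test separates them, a randomly mating moss can appear clonal.

For L equally variable markers, m wholly redundant pairs contribute approximately m / [L(L−1)/2]. One such pair here would contribute 1/28, or about 0.04. Clone correction leaves this bias intact, and collecting more shoots makes a false rejection likelier.

**Question 2. How should the analysis proceed without an assembly?**

Staff should clone-correct provisionally, run poppr's `pair.ia`, and cross-tabulate alleles between markers. A fixed size difference between two markers suggests that one repeat has been scored twice. A pair with much stronger association than the rest is also suspect.

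They should retain one marker from each suspect group, ranking candidates by scoring reliability, completeness and finally diversity. Returning to all the shoots, they should assign genotypes afresh, verify that the genotype accumulation curve reaches a plateau, and clone-correct again. They should then run `ia` with 999 permutations on the full and corrected sets, giving priority to the latter, and repeat with the other member of each pair. Since these patterns cannot prove linkage, the removals should be presented as a sensitivity analysis.

**Question 3. How should the outcome affect the recommendation?**

If significance requires both members of a suspect pair, it probably reflects redundancy and should not justify a plan built around fragmentation. If it persists whichever member is retained, limited sexual reproduction becomes more credible. Mixed lineages or recent admixture could still be responsible, so staff should test within lineages, where numbers permit, before committing land.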